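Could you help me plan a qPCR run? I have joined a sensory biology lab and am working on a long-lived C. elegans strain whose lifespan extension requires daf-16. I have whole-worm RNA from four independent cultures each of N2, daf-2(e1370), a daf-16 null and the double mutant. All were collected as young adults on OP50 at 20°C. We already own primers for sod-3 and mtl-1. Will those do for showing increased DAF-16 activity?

Use sod-3 and mtl-1 as you propose. They can give a false negative in sensory cilia mutants such as daf-10, where young adults mainly show lowered DAF-16-repressed genes and these reporters stay flat. Your strain carries a daf-2 mutation, which is the setting in which both are well-established induced targets, so you have no need to redesign the panel.

1. Treat the RNA with DNase, check its quality and reverse-transcribe equal amounts. Confirm from your records that the strains were matched by developmental stage, since daf-2 animals can develop more slowly.

2. Check each primer pair with a dilution series and a melt curve. You want a single product and an efficiency near 100%. Include controls without template and without reverse transcriptase.

3. Run both reporters alongside several reference genes, such as cdc-42, pmp-3 and Y45F10D.4, and confirm that the references are stable across genotypes. Average technical wells so that each culture contributes one observation.

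4. Subtract the mean reference Ct from each reporter's Ct to obtain ΔCt. Subtract the mean N2 ΔCt to obtain ΔΔCt. Report −ΔΔCt as the log2 fold change, with a confidence interval. Expect both genes to rise clearly in daf-2.

5. Compare the double mutant with the daf-16 single null in the same way. Then fit a two-way ANOVA on ΔCt for each reporter, with daf-2 and daf-16 status as the factors. Induction that shrinks without daf-16, together with a significant interaction, shows DAF-16 dependence.

6. If neither reporter rises, check strain identity, staging and the assay first, because that would be unexpected for this genotype.

If both rise in a daf-16-dependent manner, you can report increased DAF-16 transcriptional activity. Your lifespan genetics supplies the separate evidence that DAF-16 matters for the phenotype.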